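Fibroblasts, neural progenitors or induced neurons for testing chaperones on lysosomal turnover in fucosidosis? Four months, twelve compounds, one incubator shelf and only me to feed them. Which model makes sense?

Use patient fibroblasts. They show the enzyme deficiency and storage, need feeding only twice a week, and let you test twelve compounds on one shelf. Progenitors need near-daily attention and dilute storage as they divide, while establishing induced neurons could consume your four months.

Check the genotypes first. Pharmacological chaperones need a foldable protein, and many FUCA1 alleles are nonsense, frameshift or deletion variants. Aim for two missense lines and two healthy controls, with a null line as a specificity control. If you only have nulls, get a missense line or express missense variants in them.

Spend the first month banking cells and establishing the 4-methylumbelliferyl fucoside assay. In month two, treat for five days in 96-well plates, using six concentrations in triplicate, roughly 0.3 to 100 µM unless potency suggests otherwise. Measure viability alongside, and include deoxyfuconojirimycin as an active-site reference. Many chaperones also inhibit the enzyme, so allow about 24 hours of washout. Rinse well before lysis too, because serum contains fucosidase.

In month three, take the best two or three into turnover experiments, since higher lysate activity does not prove clearance inside lysosomes. Treat confluent cultures for two to three weeks, comparing continuous dosing with four days on and three off. Measure fucosylated substrates by mass spectrometry if a core can help, or image Aleuria aurantia lectin within LAMP1 compartments. FUCA1 re-expression will show what full correction looks like. Keep month four for repeats.

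Induced neurons are worth using to confirm your best compound if a patient line with inducible NGN2 is already running nearby. I would choose progenitors only if they are already banked and your fibroblasts show too little storage. Before deciding that, hold the fibroblasts at confluence for two weeks, which gives substrate time to accumulate.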